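Red cell precursor lysate is meant simply to manufacture a protein for study. Yet its enzymes can also add phosphates, hurrying the protein toward a form that resists destruction, so a subsequent assay understates how much can be degraded.

Reverse transcription is meant simply to copy RNA for sequencing. Yet it can generate false tags containing its own primer, possibly by copying that primer and switching templates. Each tool contributes molecules of its own making.

**Exercise**

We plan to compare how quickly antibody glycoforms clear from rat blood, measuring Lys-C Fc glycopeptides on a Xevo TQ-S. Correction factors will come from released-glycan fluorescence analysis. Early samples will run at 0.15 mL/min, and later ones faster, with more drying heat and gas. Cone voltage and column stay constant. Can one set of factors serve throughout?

**Solution**

The measuring tool acts forcefully on a delicate analyte, so it too may generate new forms. Here these are smaller glycoforms, probably broken from sialylated ones during spraying and drying. Later samples could suffer more, falsely suggesting faster clearance of sialylated antibody.

On this instrument, fragmentation follows desolvation temperature, gas flow and, less markedly, capillary voltage, even when a cone ramp is flat. Optimize the three jointly from about 400 °C, 400 L/h and 3 kV, minimizing a pure standard's sialic acid loss at usable signal. Then fix flow and source settings, derive the factors, and validate them on separate samples.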